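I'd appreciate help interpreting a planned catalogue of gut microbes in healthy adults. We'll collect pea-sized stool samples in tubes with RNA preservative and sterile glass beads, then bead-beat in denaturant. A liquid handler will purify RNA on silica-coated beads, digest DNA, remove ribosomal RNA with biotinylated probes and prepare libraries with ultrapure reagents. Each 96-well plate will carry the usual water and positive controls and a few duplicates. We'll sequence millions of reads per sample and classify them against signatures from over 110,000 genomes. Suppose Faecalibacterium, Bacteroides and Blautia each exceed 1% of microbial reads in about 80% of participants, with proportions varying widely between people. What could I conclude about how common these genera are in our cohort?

Sequencing responds to any nucleic acid that becomes library, including material from tubes, reagents and neighbouring wells. The useful question is what would appear if these genera were absent from the stool. Background would then supply a small number of reads, most prominent in water controls and low-yield samples, and tending to follow plates or reagent lots.

A pea-sized stool sample contains roughly ten billion or more bacteria. Reaching 1% would require contamination equivalent to around a hundred million cells per collection tube, or a comparable share of a later aliquot, far beyond ordinary reagent background. These genera are also characteristic gut anaerobes, whereas reagent contaminants are mostly water and skin organisms. Transfer between wells could introduce true gut sequences, but even a neighbour containing 20% Bacteroides would have to supply about 5% of the recipient's RNA. Transfer on that scale across most wells is implausible and would be conspicuous in the controls.

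Misclassification could also supply reads, particularly between Blautia and its relatives. With a broad reference collection and genus-level calls, however, it is likely to shift only borderline samples and could hardly create the overall pattern.

The result would support the conclusion that all three genera are common in this cohort, each contributing more than 1% of microbial reads in about four in five participants. Those shares reflect both abundance and transcription, so they are not cell percentages. Many of the remaining participants probably carry the genera below the threshold, making 80% a conservative estimate of carriage.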